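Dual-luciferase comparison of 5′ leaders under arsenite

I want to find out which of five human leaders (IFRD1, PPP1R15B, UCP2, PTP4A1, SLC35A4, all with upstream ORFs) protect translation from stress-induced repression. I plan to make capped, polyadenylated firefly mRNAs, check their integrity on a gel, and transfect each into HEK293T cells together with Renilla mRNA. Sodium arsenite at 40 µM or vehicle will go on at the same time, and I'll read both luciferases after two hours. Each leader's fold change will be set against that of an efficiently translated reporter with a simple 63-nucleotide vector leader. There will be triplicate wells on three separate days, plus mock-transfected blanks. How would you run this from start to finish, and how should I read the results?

Upstream ORFs usually lower basal translation, so could a weak reporter look resistant simply because it has little left to lose? Fold change is proportional, and a reporter at a tenth of the control's output can still fall fivefold. A floor arises when readings approach background, which your mock wells will reveal. Transfected firefly mRNA normally reads far above that, even with an inhibitory leader, so the vector control is suitable.

1. Make all six firefly mRNAs in parallel with the same cap, coding sequence, 3′ UTR and tail, and confirm single bands on the gel.
2. Plate cells the day before to reach about 70–80% confluence. In 24-well plates, start with roughly 200 ng firefly and 10 ng Renilla mRNA per well.
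3. Split each transfection mix between triplicate vehicle and arsenite wells, adding treatment at the same time.
4. Lyse at two hours and read both enzymes within the linear range. Subtract the mock values, checking that treated wells are at least about tenfold above them.
5. For each day, average the triplicates and calculate arsenite divided by vehicle, separately for each enzyme. Renilla will be repressed too, and should fall similarly across constructs.
6. Divide each leader's retained firefly fraction by the vector's. Analyse the log ratios with days as the three replicates, correcting for five comparisons, and report basal activity alongside.

Expect the vector reporter and Renilla to fall substantially, probably severalfold. A leader with a ratio near one is repressed like an ordinary message, while a ratio reproducibly above one means protection. For example, retaining 80% against the vector's 20% is fourfold protection, and output above the leader's own vehicle value is induction. Run the comparison as planned, and rank the leaders by that ratio.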